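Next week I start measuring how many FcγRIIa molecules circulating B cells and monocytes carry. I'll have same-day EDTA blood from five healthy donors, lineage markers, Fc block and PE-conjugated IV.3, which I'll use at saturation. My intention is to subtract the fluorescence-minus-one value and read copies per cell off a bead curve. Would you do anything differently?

Yes, I would add one reagent. Used at saturation, IV.3 stains FcγRIIb on B cells as well, so your calculation can credit them with FcγRIIa they don't have. The fluorescence-minus-one tube misses this because it lacks IV.3. After Fc block, incubate with unlabeled 2B6 N297Q at 10 µg/mL, then add IV.3. Don't dilute the IV.3, or you'll undercount FcγRIIa. Not every lab gets the same result, so split your first sample and stain with and without 2B6, expecting dimmer B cells and unchanged classical monocytes. Use the pre-block for all five donors.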